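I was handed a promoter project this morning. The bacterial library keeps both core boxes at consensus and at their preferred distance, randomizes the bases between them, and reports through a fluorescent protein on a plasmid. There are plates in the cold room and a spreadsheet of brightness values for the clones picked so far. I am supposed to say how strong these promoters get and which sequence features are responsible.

The natural first move is to take the brightest clone as the limit and sequence both extremes. But these promoters could be strong enough that most never gave colonies. My bright and dim clones might then share a motif that kept them alive by dampening transcription, and comparing them would hide it.

So I need two controls built alongside a fresh library, one with a poor spacer length and one without boxes. I'll match DNA and cells, replicate the assemblies, and see whether library yield divided by control yield falls convincingly below one. Then I'll sequence several dozen of each, checking motifs against the boxless clones and against 1/4^k for k fixed bases. Anything enriched gets fixed in a new random library to test its effect.

Could I just turn translation down? I'll try it, with my best promoter recloned for reference, but it only addresses protein burden. An unchanged ceiling wouldn't reassure me.

The evidence for this loss is narrow, and my system may be fine. If counts or composition disagree with the controls, though, I'll write "strongest recoverable" and call it a lower bound.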